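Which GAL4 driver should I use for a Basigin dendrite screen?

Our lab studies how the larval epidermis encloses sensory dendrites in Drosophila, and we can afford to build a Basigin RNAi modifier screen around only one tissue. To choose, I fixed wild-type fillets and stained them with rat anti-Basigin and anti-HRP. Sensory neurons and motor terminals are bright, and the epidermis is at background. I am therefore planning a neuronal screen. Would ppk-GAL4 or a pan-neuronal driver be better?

Best answer: Those images do not rule out an epidermal driver. When fixation precedes this antibody, the epidermis can read falsely negative however well the neurons and motor terminals stain. You could end up screening the wrong tissue.

Restain before building stocks, putting the primary on while the fillets are still alive. Try 1:100 in detergent-free saline for 15 minutes at room temperature. After three PBS rinses of 3 minutes apiece, fix at once for 18 minutes in 4% paraformaldehyde on a gentle shaker. Complete the staining with Tween-20 buffers, for which 0.3% is a reasonable first guess. Triton X-100 is reportedly unsuitable for this antibody, though dropping it is not enough by itself.

Counterstain for HRP and Coracle, and compare with fixed-first and no-primary samples at matched settings. Expect Basigin at epidermal borders and along some dendrite stretches, overlapping Coracle.

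Even the dendritic signal may be partly epidermal, since tagged Basigin expressed only in epidermis also follows dendrites. Knock Basigin down in each tissue separately, examine staining and enclosure, and then choose your driver.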